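A biochemist who recovers little tagged ACE2 from insect cells naturally assumes that expression failed. In fact, this protein-trimming enzyme is secreted normally and then loses its purification tag, probably by digesting it. Restraining its activity throughout culture preserves the tag.

A virologist may likewise assume that untreated, refrigerated respiratory syncytial virus remains native. Its surface F protein, however, can refold within days, and fixation helps only if done beforehand. The mechanisms differ, but each material retains a capacity for change that must be checked before the waiting begins.

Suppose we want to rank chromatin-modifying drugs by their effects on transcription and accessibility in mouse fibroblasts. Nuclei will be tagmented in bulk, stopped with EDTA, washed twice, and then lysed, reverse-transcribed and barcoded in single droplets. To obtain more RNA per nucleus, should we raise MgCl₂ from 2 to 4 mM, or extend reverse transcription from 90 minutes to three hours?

Either choice gives leftover reactants more opportunity. The droplet resembles the culture flask, with Tn5 as the enzyme still beside its substrate, while the original pattern of cuts, like native F, is what we hope to measure. Tn5 probably resumes cutting when magnesium returns, and free adapters can prime unwanted products. Both options gain RNA and lower the fraction of reads in peaks, so a drug's modest effects on accessibility could be overlooked.

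Choose the higher magnesium, because its cost has a known remedy. Chelation can protect ACE2, but here it would also starve the polymerases, so the restraint must be selective. Before encapsulation, add unamplifiable decoy duplex to soak up Tn5 and a 3′-blocked oligonucleotide to pair with the adapter, at final concentrations of 1 µM and 0.5 µM respectively. Keep reverse transcription at 42°C for 90 minutes. This mix retains the RNA yield of 4 mM while returning the peak fraction nearly to the 2 mM level.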